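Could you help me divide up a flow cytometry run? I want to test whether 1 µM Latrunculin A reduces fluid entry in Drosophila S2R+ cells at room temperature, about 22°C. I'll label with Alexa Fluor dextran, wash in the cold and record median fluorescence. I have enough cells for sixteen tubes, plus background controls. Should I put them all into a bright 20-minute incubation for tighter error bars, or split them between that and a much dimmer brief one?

Split them, and make the brief incubation 1 minute. A cytometer counts dextran that entered and hasn't left. These cells recycle quickly and latrunculin inhibits both movements, so a large entry defect can disappear in a long incubation, however many replicates you run.

Use 1–2 mg/mL dextran and 30 minutes of total drug exposure, including labelling. Subtract the on-ice median, then calculate drug over vehicle for each duration. If the deficit shrinks with time, judge entry from the 1-minute tubes, and measure exit next by chasing preloaded cells with and without drug.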